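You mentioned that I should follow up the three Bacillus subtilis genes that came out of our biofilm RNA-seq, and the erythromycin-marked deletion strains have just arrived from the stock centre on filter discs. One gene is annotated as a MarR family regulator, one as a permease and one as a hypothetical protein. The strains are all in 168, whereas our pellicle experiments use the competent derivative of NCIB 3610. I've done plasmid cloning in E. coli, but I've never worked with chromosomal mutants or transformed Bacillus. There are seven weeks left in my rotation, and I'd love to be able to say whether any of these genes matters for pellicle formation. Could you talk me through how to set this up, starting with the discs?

Move the deletions into your 3610 derivative, since 168 forms poor pellicles. Put each disc on LB agar, moisten with broth, and streak. Select with 1 µg/mL erythromycin plus 25 µg/mL lincomycin, then extract genomic DNA.

In week two, grow the recipient in MC competence medium at 37°C for about four hours, add DNA to 400 µL, and plate selectively two hours later, alongside a no-DNA control. Confirm by flanking PCR and keep three transformants each, because defective 168 alleles can hitchhike.

In weeks three and four, photograph standing MSgg cultures at 30°C daily for three days, alongside the parent and ideally an eps mutant. Check shaking growth too.

Spend the remainder complementing any hit at amyE, since the cassette can affect neighbouring genes. Order those primers now.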